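How long must you wait before a negative means anything? Prion-infected brain slices from normal mice lose neurons months later than slices that overproduce prion protein. An endpoint adapted from the faster slices shows no damage, leaving a protective drug nothing to prevent, although degeneration is still to come.

Purified proteins can mislead similarly. Once a solubility tag is cut off, weakly interacting variants may stay clear for many hours before forming droplets, probably because the first clusters form slowly. Imaged early, they seem unable to condense. In both cases, a deadline suited to fast specimens turns delay into apparent inability.

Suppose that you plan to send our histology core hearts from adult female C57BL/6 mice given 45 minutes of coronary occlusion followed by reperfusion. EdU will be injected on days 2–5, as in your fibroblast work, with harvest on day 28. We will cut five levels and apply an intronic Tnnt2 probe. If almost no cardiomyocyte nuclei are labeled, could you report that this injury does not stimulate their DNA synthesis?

This schedule also comes from a brisk responder, and would hide a slower one. Fibroblasts stand where the overproducing slices and strongly interacting proteins stood, and cardiomyocytes may be the latecomers written off. The late harvest is no protection. Neuron loss and droplets accumulate while you wait, whereas EdU records only replication shortly after dosing.

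After permanent ligation in adult male FVB/NJ mice, cardiomyocyte DNA synthesis is greatest around days 12–15, and first-week labeling detects about a tenth as much at best. Even the maximum is only about 0.5% of cardiomyocyte nuclei in the border zone and 2% in the infarct. The evidence is thin and the delay unexplained, so your model may differ.

Report such a negative for days 2–5 only. For a broader claim, pilot staggered four-day windows over three weeks, using 200 µg EdU daily and always harvesting two days after the last dose. Include shams, and ask us to count each zone separately.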